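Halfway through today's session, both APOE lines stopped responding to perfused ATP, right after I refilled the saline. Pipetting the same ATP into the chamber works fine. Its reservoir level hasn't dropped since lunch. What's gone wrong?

Your ATP line isn't flowing, most likely because an air bubble got into it or the manifold when you refilled the saline. The unchanged reservoir level says that nothing is being delivered, and the pipetting result shows that the cells and ATP are fine.

Move the outlet to a waste beaker, close the saline and open only the ATP channel. If it doesn't drip, or barely does, work through these in order:

- An air lock is the best bet. Push solution gently through from the reservoir with a syringe, or draw it from the outlet, tapping the tubing and manifold until no bubbles emerge.
- A stopcock may have been knocked shut, or the tubing kinked or pulled from its valve. Trace the line, listen for the valve clicking, and massage any flattened section. If the reservoir is capped, check that it's vented.
- If ATP flows alone but stops with the saline open, the fuller saline reservoir is probably opposing it. Match the fluid heights and make sure the saline valve closes when you switch.

If it still won't run, disconnect it just before the manifold. Flow there puts the blockage in the manifold, which you can flush with warm distilled water. No flow means the tubing or valve, so move the ATP to a spare channel.

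Once it's running, check that both lines deliver your usual rate by collecting for a minute. Rinse out any ATP with saline, then test a fresh coverslip, as the one you pipetted onto may be desensitised. If you can't fix it today, finish by pipetting, but analyse those runs separately because the kinetics will differ.

Mark the runs since the refill as failed deliveries so they aren't counted as non-responders, and check the last few before it for slow onsets. In future, top up before reservoirs run low, using solution already at room temperature or warmer, since cold saline releases bubbles.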